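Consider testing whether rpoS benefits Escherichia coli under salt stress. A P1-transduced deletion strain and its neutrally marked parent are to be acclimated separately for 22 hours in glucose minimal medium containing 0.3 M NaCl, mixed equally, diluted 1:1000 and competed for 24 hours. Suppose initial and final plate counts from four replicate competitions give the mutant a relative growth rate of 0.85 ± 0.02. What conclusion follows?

Your plate counts measure each strain's net gain in colony-forming cells over the whole cycle. With a 1000-fold total expansion, 0.85 corresponds to roughly 10.5 doublings for the parent and 9 for the mutant, turning an equal mixture into about three to one. If rpoS did nothing, you would expect the ratio to stay near one to one.

Could something else carried by the mutant produce that shift? P1 can bring in linked donor DNA, and any isolate can acquire a spontaneous mutation. However, transduction replaces at most about 2% of the chromosome, and a passenger would have to cost around 15% to explain your result. That is unusual in routine strain construction. An ordinary replacement marker, typically costing a few percent at most, is also too small. By contrast, the deletion has a direct explanation, since RpoS drives osmotic protection, including trehalose synthesis through otsBA. Complementation or a second transductant would add assurance, but a passenger is not the likely cause.

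The mutant might also form colonies less efficiently after salt exposure. A constant plating deficit cancels between initial and final counts, and acclimating both strains in the same medium for nearly the same time makes those samples physiologically similar. Any real difference in lag or stationary-phase survival is part of the fitness you set out to measure.

You can reasonably conclude that rpoS benefits E. coli in glucose minimal medium with 0.3 M NaCl, and that deleting it lowers competitive fitness by about 15% on this measure. That figure covers lag, growth and survival together, so it needn't equal the difference in exponential growth rate. If you also want to say how much of the benefit is specific to salt, run the same competition without added NaCl.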